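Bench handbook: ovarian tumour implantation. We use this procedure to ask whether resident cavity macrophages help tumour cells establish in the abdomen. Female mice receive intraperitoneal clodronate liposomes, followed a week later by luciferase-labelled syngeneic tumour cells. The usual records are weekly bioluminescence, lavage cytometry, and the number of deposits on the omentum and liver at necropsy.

The customary shortcut is to use 0.0625 mg and call depletion local. That limits neutrophilia but still eliminates most Kupffer cells.

1. Harvest lavage, liver and omentum, with controls, at 24 hours, implantation and necropsy, because repopulation masks early damage.
2. Record total F4/80-high, CD11b-intermediate Kupffer cells and their TIM4-positive proportion, because TIM4-negative arrivals can restore numbers.
3. Assess omental TIM4 within CD102 subsets, whose baselines differ. Evidence for omental loss is thin, so verify it.
4. Require rescue by purified cavity macrophages before assigning them the effect, and track congenic donors, since they also colonise omentum.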